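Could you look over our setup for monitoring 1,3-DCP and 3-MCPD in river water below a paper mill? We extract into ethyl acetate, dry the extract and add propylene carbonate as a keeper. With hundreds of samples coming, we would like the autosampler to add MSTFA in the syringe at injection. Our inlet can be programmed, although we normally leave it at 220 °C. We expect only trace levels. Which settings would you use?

I would use that programming: begin at 60 °C, rise at 2 °C/s to 250 °C, and allow 120 seconds splitless. Your normal setting probably drives off MSTFA (boiling point about 130 °C) mid-reaction, whereas a cool start keeps it with the analytes. Plan on roughly half the fully derivatized response for 3-MCPD and more for 1,3-DCP. Your best fixed setting is probably near 100 °C, giving under half for both. Success has been uneven across labs, so first compare absolute peak areas from the ramp and several fixed temperatures, using replicate injections of spiked river extract.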